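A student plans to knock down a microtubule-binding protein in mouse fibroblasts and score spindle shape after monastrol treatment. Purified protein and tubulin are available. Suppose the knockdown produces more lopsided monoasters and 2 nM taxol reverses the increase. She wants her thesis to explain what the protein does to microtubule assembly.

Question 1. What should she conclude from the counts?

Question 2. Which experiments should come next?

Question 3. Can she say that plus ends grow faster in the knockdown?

**Answer 1.** She should report involvement in spindle microtubule dynamics and leave the direction open. The tempting conclusion is that she has removed a brake on growth. However, HeLa cells develop the same taxol-rescued asymmetry when they lose DRG1, which promotes assembly.

**Answer 2.** She needs independent assays, and can start from the working conditions for DRG1.

- For polymerisation, incubate 1 µM protein, 5 µM tubulin (one-fifth fluorescent) and 1 mM GTP at 37 °C for 30 minutes. Fix and look for filaments, confirming that buffer and BSA controls have none. To detect inhibition, use enough tubulin for the controls to assemble.
- For stability, polymerise 12 µM tubulin with 1 mM GTP and no taxol for an hour at 37 °C, with and without 5 µM protein. Ice for 30 minutes, centrifuge cold and compare pelleted polymer.
- For regrowth, ice control and knockdown cells for an hour, rewarm, and follow prometaphase spindle volume. Include time zero, since surviving microtubules can seed recovery.

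**Answer 3.** She cannot say so yet, because none of these assays measures plus-end speed. She should film EB3 comets in knockdown and control mitotic cells side by side, and claim faster growth only if the knockdown comets are faster. That would describe the effect of depletion without settling the protein's own role.

Is all this sure to give her an answer? She can rely on "involvement" as a sound description, and agreement between biochemical and cellular assays is a workable basis for assigning a role. Whether fibroblasts will follow the HeLa pattern is uncertain, and results differ between labs, so the comet comparison is a check that could go either way. She should run it, and name a role in her thesis once the independent assays agree.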